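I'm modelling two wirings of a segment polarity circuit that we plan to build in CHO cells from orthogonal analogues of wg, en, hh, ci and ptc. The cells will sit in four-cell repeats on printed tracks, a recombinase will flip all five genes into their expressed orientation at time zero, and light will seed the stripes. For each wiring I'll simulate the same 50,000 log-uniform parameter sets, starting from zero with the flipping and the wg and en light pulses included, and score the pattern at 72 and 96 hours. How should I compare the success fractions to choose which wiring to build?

Because both wirings see the same parameter sets, your results are paired, and the evidence for a difference lies in the sets where one succeeds and the other fails. Rare success is unlikely to be a problem at this sample size. Even a fraction of 0.2% gives about 100 successes and a relative standard error near 10%, enough to reveal a twofold advantage.

A circuit like this can have several stable states, so a simulation could favour a wiring that holds a ready-made pattern but cannot reach it from the state your cells start in. Your design already deals with that, since the genes are off until flipped and you simulate the flipping and light pulses from zero. A passing transient could also be mistaken for success, but requiring the pattern at both 72 and 96 hours should remove most such cases. Very slow decay could slip through, though it would matter little over a four-day experiment.

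I am less sure how closely log-uniform sampling represents the parts you will build. That makes each fraction a measure of tolerance to uncertain parameters, and only a loose guide to the chance of success in CHO cells. Still, both wirings draw on the same components and ranges, so it is a reasonable basis for ranking them.

Run the simulations as planned, counting a set as successful only if it passes at both times. Let b be the number that succeed only with the first wiring and c the number that succeed only with the second. The difference in success fractions is (b − c)/50,000, with an approximate 95% margin of 1.96 × √(b + c)/50,000. Build the wiring with the higher fraction if that interval excludes zero, and otherwise build whichever is easier to assemble.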